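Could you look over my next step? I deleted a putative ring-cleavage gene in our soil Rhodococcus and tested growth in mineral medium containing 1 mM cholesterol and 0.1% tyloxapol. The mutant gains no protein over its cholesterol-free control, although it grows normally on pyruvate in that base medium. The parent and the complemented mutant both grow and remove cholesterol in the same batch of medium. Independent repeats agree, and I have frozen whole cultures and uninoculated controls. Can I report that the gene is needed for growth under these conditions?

Yes, you can. I would question a steroid negative if nobody had shown that the delivery suited that particular strain and compound, as with a new isolate or a switch to another steroid. It would then need testing without carrier, with methyl-β-cyclodextrin and with tyloxapol. Your parent strain, however, grows on this very steroid in this very medium, and restoring the gene restores growth. Delivery is already established, so a carrier screen is unnecessary for your claim.

Proceed with the ordinary mutant analysis.

1. Plot net protein for the parent, mutant and complemented strain, subtracting each one's cholesterol-free control and showing the independent repeats.

2. Include the pyruvate result to show that the mutant has no general growth defect in this medium.

3. Extract the frozen cultures whole and compare their cholesterol with the uninoculated controls. Look for accumulating intermediates, because a blocked mutant may still transform cholesterol without growing.

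4. State that the gene is required for growth on cholesterol under the conditions used, and give the cholesterol and tyloxapol concentrations beside the result.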